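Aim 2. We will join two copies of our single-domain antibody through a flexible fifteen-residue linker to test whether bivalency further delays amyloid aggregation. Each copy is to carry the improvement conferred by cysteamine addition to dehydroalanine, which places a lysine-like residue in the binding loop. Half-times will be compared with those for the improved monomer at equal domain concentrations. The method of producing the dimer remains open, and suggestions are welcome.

Review. This aim carries a chemically acquired property into a new construct. Such properties can depend on everything the reactions did, so they need not travel with the nearest genetic imitation.

It will be tempting to write two lysines into the tandem gene. Those would both be L, while the benchmark monomer is a D/L mixture whose loop may also be subtly altered. Whether either difference explains the activity is unresolved. Nevertheless, at the one site for which there is evidence, lysine does not confer the gain, with or without chemical treatment. Weaker domains could mask a real benefit of linking them, and you would wrongly reject bivalency.

Please treat the improvement as specific to the adduct, and budget for a tandem precursor with cysteine in each loop. Convert both sites to dehydroalanine, add cysteamine, and set reaction times by LC-MS until both are modified. Assay every batch, as epimer proportions cannot be read from mass. An encoded dimer should be conditional on a monomer experiment comparing parent, adduct, lysine variant and treated lysine variant in a single dilution series. Proceed with lysine only if it equals the adduct in dose response and inhibits the same aggregation steps.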